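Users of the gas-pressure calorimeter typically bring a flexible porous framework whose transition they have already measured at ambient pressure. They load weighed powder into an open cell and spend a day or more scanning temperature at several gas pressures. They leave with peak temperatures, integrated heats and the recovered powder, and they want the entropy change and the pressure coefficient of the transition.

The usual approach combines these runs with fresh-powder data, which assumes the material is unchanged. Gas entering the pores can lastingly move the transition by tens of kelvin and inactivate much of the sample, even far below published collapse pressures.

1. Rescan the recovered powder at ambient pressure over a wide range, because its peak may be weak and displaced. This is your new reference.
2. Collect quantitative diffraction above and below that transition, because some powder may have become a dense polymorph and some may no longer switch.
3. Calculate f = 1 − w(dense) − w(untransformed), using fractions of total mass. Report ΔS(total) and ΔS(total)/f, since inactive mass dilutes the signal.
4. Fit dT/dp to pressurized points only, because gas probably escapes on venting and changes the ambient value.
5. Expose fresh portions for increasing times and rescan until the results level off. The evidence comes only from ZIF-4 in nitrogen, so this series decides whether your combination is affected.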